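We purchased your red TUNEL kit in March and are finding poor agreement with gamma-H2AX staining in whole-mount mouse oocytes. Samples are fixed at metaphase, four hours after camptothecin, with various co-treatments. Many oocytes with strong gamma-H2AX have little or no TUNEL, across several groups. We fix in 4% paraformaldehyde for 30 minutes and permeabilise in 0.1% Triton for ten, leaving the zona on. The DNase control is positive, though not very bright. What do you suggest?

The weak DNase control suggests that the enzyme isn't reaching the chromosomes well, so I'd address that first, although some disagreement is expected with camptothecin.

1. Your permeabilisation is mild for whole oocytes. Remove the zona briefly in acid Tyrode's, fix for 15 to 20 minutes, and use 0.5% Triton for 30 minutes. Label for an hour at 37°C in a humid chamber, carrying over as little wash as possible.
2. The assays detect different things. TUNEL needs free 3' hydroxyl ends, whereas camptothecin traps topoisomerase I on those ends. Gamma-H2AX also amplifies small numbers of breaks and can persist after repair.
3. The enzyme may have lost activity since March. Check its expiry and freezer history, and mix the reaction immediately before use.

To separate these, run DNase-treated oocytes through both protocols, alongside DNase-treated chromosome spreads and a no-enzyme control. Improvement with the new protocol confirms poor access. If even the spreads are dim with fresh DNase, send us the lot number and images so we can investigate the kit.

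If the controls become bright but camptothecin samples stay negative, the mismatch is probably real. An alkaline comet assay would then suit these lesions better. If any co-treatment removes microtubules, as nocodazole does, also check chromosome shape in that group, since damaged metaphase I bivalents can become disorganised without a spindle and may label poorly. For now, please don't interpret low TUNEL in any co-treatment group as evidence of repair.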